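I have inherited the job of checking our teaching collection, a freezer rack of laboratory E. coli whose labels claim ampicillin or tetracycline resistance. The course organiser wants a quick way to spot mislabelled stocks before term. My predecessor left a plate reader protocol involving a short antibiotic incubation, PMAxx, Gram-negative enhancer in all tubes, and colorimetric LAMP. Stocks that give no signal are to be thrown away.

What would a missing signal actually tell me? It would suggest that dye got in, which can happen to living cells. Ampicillin followed by enhancer can take resistant E. coli down to the heat-killed level, so I might discard perfectly good stocks. Perhaps a stressed wall lets the enhancer admit dye, though that explanation is untested. Comparing live and heated cells would falsely reassure me, since the trouble requires the drug.

I cannot simply abandon the enhancer either. Without it, tetracycline-susceptible cells can keep their signal, presumably because their membranes stay intact. I need a separate recipe for each antibiotic.

I will start from verified resistant and susceptible strains, each with and without drug, and split them into no dye, dye only, and dye with 1× enhancer. Heat-killed and no-template tubes go alongside. My starting exposure is around 10^7 CFU/mL at 37°C for 30 minutes, with ampicillin at 16 µg/mL or tetracycline at 8 µg/mL final. Staining takes 25 µM PMAxx, 10 minutes of darkness, and 10 minutes of illumination on ice.

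From the absorbances I will compute (sample − blank)/(no-template control − blank), setting my positive cutoff at the no-template mean plus two standard deviations, scaled likewise. A recipe passes if the drugged resistant strain reads nearly like live cells and the drugged susceptible strain is negative. I anticipate using enhancer for tetracycline only. As a second check, qPCR Ct with dye minus Ct without should stay near the live value for the resistant strain and rise for the susceptible one.

Both drugged strains then accompany every batch. If either fails, or ampicillin signal disappears with unvalidated enhancer, I write "indeterminate," correct the conditions, repeat, and confirm by broth microdilution.

These expectations have a narrow basis, and our resistance markers may behave differently. Nothing gets discarded until I have compared my calls with microdilution.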